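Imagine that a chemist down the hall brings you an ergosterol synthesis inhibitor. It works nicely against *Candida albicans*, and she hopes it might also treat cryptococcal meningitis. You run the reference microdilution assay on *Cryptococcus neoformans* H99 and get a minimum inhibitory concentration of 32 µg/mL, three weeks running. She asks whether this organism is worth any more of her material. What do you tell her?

Tell her you don't know yet. Your yeast grew in air, at 0.04% carbon dioxide. Inside a patient it meets about 5%, which changes its membranes, and her compound acts on membrane synthesis. You could repeat that assay all year and underestimate her drug every time.

So make twin dilution plates in MOPS-buffered RPMI at pH 7, without serum or Tween. Seed both from one tube at a thousand cells per milliliter and add breathable covers. Now, here is the step that matters: one goes in air, and the other goes in 5% CO2. Give both 72 hours at 35 degrees. Check that dial, because CO2 incubators usually sit at 37.

Provided the pH held and the untreated wells grew properly in each atmosphere, find the lowest clear concentrations and divide air by CO2. Believe a fourfold or larger shift that repeats. If potency in CO2 comes near her *Candida* figure, carry on. If both plates disappoint, save her material.

We have evidence for few compounds, so hers may not shift. That is why you measure it.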